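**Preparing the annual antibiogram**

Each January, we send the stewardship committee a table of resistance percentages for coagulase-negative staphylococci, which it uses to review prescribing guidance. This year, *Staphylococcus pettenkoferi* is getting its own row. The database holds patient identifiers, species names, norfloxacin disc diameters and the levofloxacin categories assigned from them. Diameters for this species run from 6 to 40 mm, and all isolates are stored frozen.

1. Keep one isolate per patient, so that repeat cultures do not distort the percentage.
2. Plot this species' diameters before counting categories. Its usual zone is about 36 mm, and levofloxacin-resistant isolates can pass the 17 mm screen at 22–25 mm. Stored categories may therefore understate resistance.
3. Measure levofloxacin minimum inhibitory concentrations (MICs) for passing isolates below roughly 30 mm. This matters most, because overlooked resistance is likeliest there.
4. Test isolates that failed the screen too, since some resist only norfloxacin.
5. Count MICs above 1 mg/L as resistant, following EUCAST version 15. Confirm disagreements by another method, because they will replace recorded results.
6. Check the 30 mm trigger, which is unvalidated and rests on little evidence. Obtain MICs for large-zone isolates as well, plot them against diameter, and place the trigger near the main cluster's lower edge.
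7. Divide resistant isolates by all isolates with a final category and multiply by 100. List unresolved isolates as "not determined", so the committee can see the gap.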